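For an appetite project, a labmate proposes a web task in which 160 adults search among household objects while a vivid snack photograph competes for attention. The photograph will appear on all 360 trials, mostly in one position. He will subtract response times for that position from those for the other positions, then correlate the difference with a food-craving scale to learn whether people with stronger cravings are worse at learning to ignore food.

The plan needs evidence that this difference measures individuals consistently. In the closely related online colour-singleton task, it shows group learning well but is unreliable per person, and much of its reliability rests on outliers. A null here could therefore say almost nothing about craving.

Before launch, he should add trials without a snack. These give him capture, C, as rare-position minus snack-free time. Without it, he cannot examine whether a link between suppression, S, and craving, Y, reflects simply being drawn to food.

Before interpreting correlations, he should obtain reliabilities for all three from 5,000 random splits, using the correction 2r/(1+r). He should present them with and without outliers found by the minimum covariance determinant on odd and even scores. The largest correlation he can expect is √(reliability of S × reliability of Y).

If 160 people are too few to detect that, he should improve the measure before testing his hypothesis. If reliability is sufficient, he should build S and C from separate halves of the rare-position trials, so that they share no trial noise, and publish both rSY and the partial correlation, (rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].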